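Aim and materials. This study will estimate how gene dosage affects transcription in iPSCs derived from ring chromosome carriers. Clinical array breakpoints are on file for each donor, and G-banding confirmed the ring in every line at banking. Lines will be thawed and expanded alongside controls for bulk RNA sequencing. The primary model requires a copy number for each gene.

Dosage assignment. We will split each line's early-passage harvest between RNA sequencing and a SNP copy-number array. Rings can lose or duplicate large segments in iPSCs while remaining visible in every metaphase, so clinical breakpoints plus banding are insufficient. Segment log2 ratios (L), calibrated against regions of known dosage, will give mean copy number as 2 × 2^L. Only values within noise of one or two will receive those labels. Intermediate values will enter continuously, and gains will be flagged. The matched array will overrule conflicting records.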